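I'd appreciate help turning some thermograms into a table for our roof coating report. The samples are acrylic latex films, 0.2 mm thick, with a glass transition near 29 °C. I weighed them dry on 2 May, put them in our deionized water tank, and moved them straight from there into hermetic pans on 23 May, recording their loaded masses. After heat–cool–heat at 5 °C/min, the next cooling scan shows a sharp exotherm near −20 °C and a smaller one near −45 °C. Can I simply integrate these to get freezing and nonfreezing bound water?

Yes, the ordinary calculation applies. Bound water comes out too low when dry film first meets water in the pan and is scanned before much can penetrate. Your pieces had three weeks in the tank, so use the scans you have.

Start with loaded sample mass minus dry mass, which is total water. Integrate the sharp exotherm and divide by the crystallization enthalpy for free water. Treat the smaller exotherm likewise for freezing bound water, including any shoulder between about −40 and −50 °C. Stay with the cooling trace, since the two populations melt together on heating.

Total water less free water gives total bound water. Taking away the freezing bound portion leaves the nonfreezing portion. Divide each by dry polymer mass for your table.

In the caption, give the 21-day exposure and the enthalpy you chose. The conventional 334 J/g makes total bound water somewhat high, because water freezing at −20 °C releases nearer 290 J/g. As a routine check, see that bound water roughly follows the films' weight gain, then finish the report.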